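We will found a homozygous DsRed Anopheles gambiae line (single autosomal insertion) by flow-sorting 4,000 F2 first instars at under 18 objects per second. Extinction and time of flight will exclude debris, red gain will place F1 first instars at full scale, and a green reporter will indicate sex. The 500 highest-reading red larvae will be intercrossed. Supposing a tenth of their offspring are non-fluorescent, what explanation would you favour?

Two DsRed copies give roughly twice the fluorescence of one, which normally separates homozygous first instars, provided the detector has headroom. Here, the heterozygous F1 already read at full scale, so both genotypes will saturate and the highest readings will be a nearly random sample of carriers.

Two thirds of F2 carriers are heterozygous, giving a wild-type allele frequency of one third. Intercrossing them yields one ninth non-fluorescent offspring, close to your tenth. I would therefore favour heterozygous founders admitted through detector saturation. Lower the gain until F1 larvae read about a third of full scale, then sort again, collecting the upper of the two red clusters.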